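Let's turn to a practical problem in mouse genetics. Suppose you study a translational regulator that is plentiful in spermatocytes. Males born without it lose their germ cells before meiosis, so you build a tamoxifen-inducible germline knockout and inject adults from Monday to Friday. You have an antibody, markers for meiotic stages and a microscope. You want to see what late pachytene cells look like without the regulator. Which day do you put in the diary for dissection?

What you see on any slide is produced by protein decay, cell death and the arrival of new cells. Decay needs no division, so spermatocytes may turn negative within days. If they need the regulator, they then die. If their precursors need it too, replacements stop coming, except from cells that Cre missed. The negative fraction therefore climbs, peaks and falls. Wait several weeks to be safe, and you end up photographing the cells Cre missed.

So you find the date by experiment. Take testes that Friday, then on Sunday, Tuesday, Thursday and Saturday, always with injected controls. On stained sections, ask how many late pachytene cells each appropriately staged tubule holds, and what fraction have lost the regulator. The product tells you how much usable material you have. Choose the first date when most are negative and the tubules are still nearly full.

Might that be the first Sunday? Quite possibly, although the evidence for a general timetable is slim. With a stable protein, or cells that tolerate its absence, your counts may justify waiting longer.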